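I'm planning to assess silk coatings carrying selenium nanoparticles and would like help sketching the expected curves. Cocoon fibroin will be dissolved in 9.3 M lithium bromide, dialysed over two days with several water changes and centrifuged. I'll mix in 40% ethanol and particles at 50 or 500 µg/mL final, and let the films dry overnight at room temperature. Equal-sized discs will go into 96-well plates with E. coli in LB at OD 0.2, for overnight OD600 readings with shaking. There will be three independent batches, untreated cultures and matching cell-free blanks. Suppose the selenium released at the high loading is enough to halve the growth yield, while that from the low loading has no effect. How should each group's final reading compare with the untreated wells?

The films can be read as a selenium dose series provided the carrier does little on its own, so it is worth considering what remains from its preparation. Lithium bromide starts very concentrated, but each effective water change removes most of what is left. Several changes over two days should bring it to roughly millimolar levels or below, with further dilution in the well, whereas inhibiting E. coli in LB takes something like hundreds of millimolar. Ethanol evaporates from a thin film overnight, and fibroin itself is not appreciably antibacterial. Both loadings also share the same carrier, so normal growth with the low loading would confirm that it is harmless.

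Discs and selenium particles contribute some optical density, which your matching cell-free blanks will subtract. Sketch all three corrected curves from the same starting point. The untreated and low-loading curves should rise together to the same plateau, while the high-loading curve levels off lower. Whether it also rises more slowly depends on how quickly the selenium is released.

**The 50 µg/mL group should finish at about 100% of the untreated reading, and the 500 µg/mL group should show about half the untreated increase in OD.** For example, if untreated wells go from 0.2 to 1.2 within the reader's linear range, expect about 1.2 for the low loading and 0.7 for the high loading.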